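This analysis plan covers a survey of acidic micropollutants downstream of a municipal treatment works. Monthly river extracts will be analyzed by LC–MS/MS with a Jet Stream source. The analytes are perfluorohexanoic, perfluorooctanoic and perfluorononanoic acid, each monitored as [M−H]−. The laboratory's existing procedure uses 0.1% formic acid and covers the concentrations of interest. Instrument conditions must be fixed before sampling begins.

The survey will retain the existing mobile phase. Formic acid can sacrifice most of the available signal when the analytes are sartans in positive mode, where 1 mM ammonium fluoride can raise Jet Stream response roughly tenfold. This target list contains only perfluorinated acids in negative mode. Despite fluoride's reputation for enhancing negative ions, their response is expected to change by well under twofold. A difference that small does not justify redeveloping an adequate procedure, so calibration and sample analysis will proceed with 0.1% formic acid.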